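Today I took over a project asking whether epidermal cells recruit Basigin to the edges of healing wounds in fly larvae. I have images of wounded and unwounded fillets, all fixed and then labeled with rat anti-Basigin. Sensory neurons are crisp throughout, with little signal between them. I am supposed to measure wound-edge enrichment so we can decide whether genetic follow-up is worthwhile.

Measuring these images and trusting the neurons as proof of staining would be routine, but could wrongly end the project. Fixing first can eliminate epidermal Basigin signal while neurons remain bright.

I need new fillets, incubated alive with primary for 15 minutes at room temperature (1:100, detergent-free saline), then rinsed and fixed. Later buffers get Tween-20, since this antibody reportedly fails with Triton X-100. I will require visible cell borders in unwounded epidermis before measuring anything, and verify any enrichment with a GFP trap, because live labeling can cluster proteins.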